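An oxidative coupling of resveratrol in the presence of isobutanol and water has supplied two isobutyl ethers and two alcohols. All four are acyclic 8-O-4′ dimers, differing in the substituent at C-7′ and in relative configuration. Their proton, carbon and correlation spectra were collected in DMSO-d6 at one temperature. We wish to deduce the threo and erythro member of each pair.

A vicinal coupling depends on dihedral angle. Under rapid rotation, J(observed) = Σ pᵢJ(θᵢ), where pᵢ is the population of conformer i and θᵢ is its H-7′/H-8′ angle. Coupling therefore reveals configuration only when the isomers' weighted sums differ.

In DMSO-d6 they effectively coincide, near 6.3–6.4 Hz for alcohols. Averaging is a plausible but unproven explanation. Ether couplings also coincide, so lost hydroxyl hydrogen bonding cannot explain everything. ROE likewise fails to discriminate.

We therefore need an observable that retains a difference. Carbon shifts do, although their direction is empirical, resting on earlier NMR assignments rather than crystallography. Identify both carbons by HSQC and HMBC. For isomers A and B with identical substituents and conditions, calculate Δδ = δ(A) − δ(B) at C-7′ and C-8′. If both values are about +0.5 to +1 ppm, A is provisionally threo. If both are negative, B is.

Because populations can depend on solvent, another solvent may separate the couplings. In acetone-d6, expect alcohol H-8′ doublets near 7.0 Hz for threo and 5.8 Hz for erythro. This check has limited support, with none for ethers, and disagreement leaves the assignment tentative.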